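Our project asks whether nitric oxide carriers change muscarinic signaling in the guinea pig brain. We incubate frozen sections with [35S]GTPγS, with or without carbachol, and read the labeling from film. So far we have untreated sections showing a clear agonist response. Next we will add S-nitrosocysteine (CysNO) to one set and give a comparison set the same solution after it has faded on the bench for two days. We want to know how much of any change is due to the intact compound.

The design follows from what contributes to the signal. Labeling with agonist is basal binding plus receptor-driven binding. Fresh donor can raise the basal part, so each treatment needs its own subtraction:

Response R = agonist binding − basal binding.

Percent of control = 100 × R(treated) / R(untreated).

Now let F be the change caused by fresh donor and D the change caused by aged solution. Then:

R(fresh) − R(aged) = F − D.

This equals F only if D is zero. Fading shows that CysNO has gone, but its products remain. Two days in light and air can leave a solution that nearly abolishes receptor responses, whereas fresh CysNO enhances muscarinic ones. A large negative D would therefore inflate the apparent enhancement. That evidence is qualitative, comes from rat sections and identifies no responsible species, so measure D in your tissue.

1. Just before use, combine equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. Leave for ten minutes in darkness, neutralize with 1.5 volumes of 100 mM NaOH, and check concentration near 335 nm.
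2. Set up untreated, pH-matched vehicle, fresh donor (0.5–1 mM) and equally diluted aged groups, each with and without agonist.
3. Treat for one hour during GDP loading, shielded from light, with 1 mM EDTA and no dithiothreitol.
4. Calculate percent of control for several receptors, including adenosine A1, which fresh donor barely affects. If aged solution suppresses them all, suspect nonspecific interference and reject it as a control. Accept it only if it matches untreated and vehicle sections.
5. Add 1 mM dithiothreitol or reduced glutathione during labeling in parallel sections. F should vanish.
6. Repeat with fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. A reversible effect confined to S-nitrosothiols supports S-nitrosylation, although S-thiolation remains possible.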